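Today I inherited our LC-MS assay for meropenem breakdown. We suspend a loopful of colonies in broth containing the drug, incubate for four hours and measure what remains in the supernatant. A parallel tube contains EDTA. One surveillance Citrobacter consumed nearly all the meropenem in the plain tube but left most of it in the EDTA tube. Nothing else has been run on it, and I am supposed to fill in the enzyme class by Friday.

The instrument tells me how much drug survived, but it cannot tell me why. A loopful of cells with a weak chromosomal class A enzyme, such as SED-1, may clear meropenem despite being susceptible at normal density. If EDTA and drug together suppress those cells, I get the same peaks that metalloenzyme inhibition would give. This explanation has little direct evidence, so I should test it.

The class stays unconfirmed, and precautions stay on, while I obtain carbapenem and ceftazidime-avibactam MICs and a carbapenemase PCR. My most useful extra comparison is imipenem inactivation with and without relebactam, using known serine and metalloenzyme producers as controls. Protection by relebactam points to a serine enzyme.

I can also take growth out of the EDTA comparison. I will incubate a 10 µL loopful and a meropenem disk in 400 µL water for two hours, with and without 50 mM EDTA, then plate the disks and judge against both controls.

Even low MICs, negative PCR and ceftazidime-avibactam susceptibility would leave IMP-27 possible. Dismissing the signal requires the inhibitor results or a genome.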